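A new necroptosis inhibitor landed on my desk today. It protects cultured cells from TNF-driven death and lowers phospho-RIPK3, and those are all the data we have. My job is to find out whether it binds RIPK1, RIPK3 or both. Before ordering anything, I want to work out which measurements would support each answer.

The phosphorylation data cannot separate them, since blocking RIPK1 upstream also removes phospho-RIPK3. A cellular thermal shift assay will handle RIPK1, with Nec-1s as the mouse reference or GSK′481 as the human one.

RIPK3 is what shapes my order. I should expect GSK′872 to leave the cellular curve on top of vehicle in either species, even at 20 µM. If a real binder can look inactive, a dual inhibitor could pass as selective.

So I will buy the species-matched RIPK3 kinase domain, where GSK′872 does respond. I will melt it with SYPRO Orange, diluting our compound threefold from 30 µM and including 30 µM GSK′872, then subtract the vehicle melting temperature from each value. An ADP-detection kinase assay will follow, with 1 µM GSK′872 defining full inhibition.

Stabilization plus inhibition would support binding. If neither occurs and both controls work, the compound probably spares that domain. The cellular blind spot is unexplained and documented in few lines, so I would still pursue any reproducible RIPK3 shift in ours.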